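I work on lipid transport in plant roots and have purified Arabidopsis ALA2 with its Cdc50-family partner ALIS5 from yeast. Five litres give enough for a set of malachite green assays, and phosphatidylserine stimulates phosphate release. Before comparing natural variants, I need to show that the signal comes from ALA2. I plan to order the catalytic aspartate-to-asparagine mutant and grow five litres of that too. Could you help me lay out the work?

The customary control is the aspartate mutant grown at the wild-type scale, but that assumes the substitution leaves expression alone. In yeast Drs2p–Cdc50p, D560N makes both subunits scarce. If ALA2 behaves similarly, you will recover little complex and little of any contaminant attached to it, so a silent assay would not tell you which was the enzyme. The evidence is qualitative and concerns one complex, so check your pair as follows.

1. Order a second mutant now, changing the glutamate of the actuator domain's dephosphorylation motif to glutamine. Find it by alignment with Drs2p E342. Make this your first choice, since Drs2p E342Q is inactive, holds on to its partner and gives wild-type yields. It should still form a phosphoenzyme, so save the aspartate mutant for experiments where that must be prevented.

2. Grow all three constructs side by side in small cultures. Blot for ALA2 and ALIS5 using the same total membrane protein per lane. If a mutant is already low in both, do not spend time optimising its purification.

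3. Do a trial purification of each. Load material from the same culture volume, and estimate recovery against a wild-type dilution series. Equalising the ALA2 bands would mask any loss.

4. Divide each mutant's yield per litre by the wild-type yield per litre to obtain r. You need 5/r litres. For example, an r of 0.1 would mean fifty litres. Switch mutants if the volume is unmanageable.

5. Measure every preparation with and without phosphatidylserine, and use the difference as its activity. Compare backgrounds by volume of identically prepared eluate. Concentrating a poor preparation to match wild type could multiply its background by about 1/r.

Proceed to your variants once the control has normal quantities of both subunits, a comparable background and no lipid response. Confirm separately that it fails to rescue a deletion line that wild-type ALA2 rescues.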